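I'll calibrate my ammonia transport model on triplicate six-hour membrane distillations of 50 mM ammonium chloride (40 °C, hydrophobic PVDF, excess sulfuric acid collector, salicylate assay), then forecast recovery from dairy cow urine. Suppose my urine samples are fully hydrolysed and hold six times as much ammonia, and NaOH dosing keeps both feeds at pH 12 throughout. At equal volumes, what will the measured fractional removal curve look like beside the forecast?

With excess acid holding the collector's ammonia pressure near zero, flux is proportional to free ammonia in the feed. Fractional removal then follows 1 − exp(−kAt/V), where k is the transfer coefficient, A the membrane area and V the feed volume. Starting concentration cancels, and 300 mM is still dilute enough for Henry's law. The question is whether anything else about urine changes k or breaks those assumptions.

Speciation and solution composition come first. At 40 °C the ammonium pKa is about 8.8, so both feeds are more than 99% free ammonia at pH 12. Urine's carbonate buffering increases NaOH demand, but dosing covers that, and complete hydrolysis leaves no urea to generate more ammonia. The additional salts raise ammonia volatility somewhat, perhaps by roughly 10–20%, while slightly greater viscosity works the other way. Even a net 10% change in k shifts removal by less than four percentage points.

Urine also contains organics and precipitating minerals absent from the standard, so fouling or wetting would not cancel. Halving k would matter greatly, but would require a substantial deposit or extensive pore flooding. Over six hours with low-protein urine, a modest late slowdown is more plausible. Repeated membrane use would be a harder test.

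Finally, the collector must remain in excess for the sixfold load, which needs more than 0.15 mol of sulfuric acid per litre of feed. Given that excess, it remains an effective sink. Assay effects from acid or urine should be small after the several-hundredfold or greater dilution needed for salicylate measurement.

The measured fractional removal curve should therefore lie close to the forecast, with the same exponential approach and a similar half-time, given the same membrane area, temperature and flow. About six times as much ammonia will be recovered at each time point, but about the same fraction.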